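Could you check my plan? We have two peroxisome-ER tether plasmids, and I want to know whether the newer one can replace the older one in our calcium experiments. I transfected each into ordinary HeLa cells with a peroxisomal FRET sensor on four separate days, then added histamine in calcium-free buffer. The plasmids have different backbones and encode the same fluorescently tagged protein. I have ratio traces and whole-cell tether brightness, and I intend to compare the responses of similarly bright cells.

Calcium uptake in a tether-expressing cell depends on how much tether reaches the peroxisomes, where they sit, and what native contacts already provide. That matters when you compare linkers. A different linker can change targeting and position at equal expression, while native ACBD5 can hide a difference in function. Such a comparison calls for matching peroxisomal tether signal and position, with ACBD5 both intact and depleted.

Your plasmids encode the same protein, so there is no linker difference to redirect it or to be hidden by native contacts. The backbone may change how much is made, which your brightness matching addresses. Go ahead as planned.

1. Select cells in the brightness range shared by both plasmids, imaged with identical settings.
2. Record the baseline ratio, the peak, and the peak minus baseline.
3. Average within each transfection, and calculate the difference between plasmids for each day.
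4. Report the mean difference and its confidence interval.

Switch plasmids if that interval lies within a margin you have chosen beforehand as acceptable. You do not need a knockdown for this decision.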